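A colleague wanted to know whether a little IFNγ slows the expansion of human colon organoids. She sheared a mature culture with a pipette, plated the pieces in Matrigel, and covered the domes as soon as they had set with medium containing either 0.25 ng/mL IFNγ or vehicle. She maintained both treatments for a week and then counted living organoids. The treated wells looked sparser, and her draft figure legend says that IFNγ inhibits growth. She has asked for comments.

The legend goes beyond what this design can show. The cytokine reached tissue that had only just been torn. In mouse small-intestinal cultures, that timing makes an otherwise tolerated dose reduce establishment. Her vehicle wells cannot account for this, since the damage requires injury and IFNγ together. A week of exposure may also have depleted stem cells, which can happen by five days.

She should repeat the work from one pooled suspension, recording the fragments seeded per dome. One set of wells should receive IFNγ or vehicle immediately. Another should rest in cytokine-free medium for 24 hours and be counted before receiving the same treatments. Each exposure should last four days, with fresh medium halfway. On day 6, she should measure area and divide viable organoids by fragments seeded.

A deficit against vehicle in the immediate set alone would indicate injury-dependent toxicity. If the rested set also suffers, she should extend the rest or reduce the dose. This check matters because the 90 minutes that suffice for mouse cultures have not been established for human tissue.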